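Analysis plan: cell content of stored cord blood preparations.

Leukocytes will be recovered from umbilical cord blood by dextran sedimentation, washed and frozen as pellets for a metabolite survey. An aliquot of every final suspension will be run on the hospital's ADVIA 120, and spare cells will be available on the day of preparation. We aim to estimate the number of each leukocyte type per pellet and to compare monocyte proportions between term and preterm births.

Neutrophils shed myeloperoxidase during even mild isolation, and an analyser that classifies by this enzyme then records some as monocytes. We will therefore exclude the suspensions' automated differentials, flagged or not. Cells per pellet will equal the unaffected baso-channel concentration multiplied by the volume dispensed. Cell fractions will come from flow cytometry with lineage markers and will be multiplied by that total. Only flow-derived monocyte proportions will enter the group comparison. Because evidence for the shift is limited, we will inspect paired blood and suspension plots for leftward movement of the neutrophil cloud.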